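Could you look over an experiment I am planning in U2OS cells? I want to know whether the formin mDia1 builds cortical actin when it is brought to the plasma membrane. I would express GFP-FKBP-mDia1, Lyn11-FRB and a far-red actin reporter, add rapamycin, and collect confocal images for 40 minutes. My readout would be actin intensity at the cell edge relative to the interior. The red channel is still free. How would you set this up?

A flat actin trace could lead you to call mDia1 inactive at the membrane when it never got there. In HeLa cells with your anchor, the related formin DAAM1 barely moves in an hour of rapamycin, because the intact actin network restricts it. That hasn't been established for mDia1 in U2OS cells, so let a pilot dish choose your protocol.

1. Co-express the anchor, your fusion and free mCherry-FKBP. The red protein will tell you whether the drug and anchor work in the very cells you are scoring.

2. Take baseline images, add 1 µM rapamycin alone, and follow both colors at the edge and in the cytoplasm. Free FKBP should relocate within minutes.

3. If enough mDia1 relocates for your readout, keep rapamycin alone and compare the actin response with a vehicle control. If neither protein moves, fix the drug or anchor before continuing.

4. If only the red protein moves, try adding 500 nM latrunculin A to that same dish to depolymerize actin. Adopt the combination if mDia1 now gathers at the membrane, even if some remains in the cytoplasm. If it still stays put, examine whether the tag is accessible and whether something else tethers the fusion.

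5. Should you need the combination, give fresh dishes both drugs together and image often. A workable cue for washing is that actin has collapsed into small foci and the fusion has reached the edge. For DAAM1 in HeLa cells this typically takes 15–20 minutes, and the foci last only about five minutes in rapamycin.

6. Wash those dishes into latrunculin-free medium containing 1 µM rapamycin and record regrowth immediately. Give parallel dishes the same pulse and wash with no rapamycin, since actin regrows anyway. Attribute to recruited mDia1 only the cortical gain beyond that ordinary recovery.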